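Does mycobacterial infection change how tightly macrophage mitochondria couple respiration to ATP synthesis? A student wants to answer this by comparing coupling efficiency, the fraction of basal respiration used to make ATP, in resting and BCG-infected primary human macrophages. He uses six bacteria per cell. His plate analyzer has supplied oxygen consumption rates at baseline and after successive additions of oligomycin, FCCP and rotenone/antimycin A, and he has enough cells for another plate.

Start from what each reading contains. Write P for ATP-linked respiration, H for proton leak and N for oxygen use outside mitochondria. The last baseline reading is B = P + H + N, and the lowest reading after oligomycin is O = H + N. Therefore:

Coupling efficiency = P/(P + H) = (B − O)/(B − N)

The background cancels in the numerator but remains in the denominator, so the answer hinges on measuring N correctly.

Ordinarily the closing reading stands in for N. With a heavy infection, however, exposure to FCCP and then rotenone/antimycin A can lift it to N + X, where X was absent at baseline. This gives:

Apparent efficiency = P/(P + H − X)

Even a modest X makes infected mitochondria look better coupled. When X exceeds H, calculated leak is negative and efficiency passes 100%. When X exceeds P + H, the trace ends above baseline and calculated basal respiration is negative too. The existing traces cannot separate N from X, so the second plate must supply wells that never encounter FCCP.

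1. Assign infected and resting cells two arms each, with at least six wells per arm.
2. Record baseline and inject oligomycin everywhere. Next, give one arm FCCP and the other vehicle. Finish both with rotenone/antimycin A.
3. Normalize the rates and confirm that the arms agree before the second injection.
4. Calculate N as the mean of the vehicle wells' minima after rotenone/antimycin A. Do this separately for each condition, because infection alone can raise N.
5. Calculate basal respiration as B − N and leak as O − N. Confirm that leak lies between zero and basal respiration, without zeroing or dropping negative values.
6. Calculate (B − O)/(B − N) and compare conditions, repeating across donors.

An oxidative burst is the likely source of X, but the mechanism is unconfirmed and the evidence is sparse. The student can estimate X himself from the difference between the arms' closing rates. If there is none, the conventional calculation is adequate.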